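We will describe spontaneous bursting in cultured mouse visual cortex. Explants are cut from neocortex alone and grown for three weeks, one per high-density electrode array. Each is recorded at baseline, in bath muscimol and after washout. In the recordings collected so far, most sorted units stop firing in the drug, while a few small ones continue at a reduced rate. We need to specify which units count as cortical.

**Assignment of origin.** All units that pass ordinary quality control will count as cortical, however strongly they are suppressed.

**Rationale.** Suppression becomes an unsafe guide when electrodes can also pick up active thalamocortical axons, as in an intact animal. There, cortical muscimol may lower axonal rates by around four fifths. Axons must then be recognized by a slow, widespread second waveform peak and continued firing among silent neighbors, with thalamic silencing as confirmation. Reports of that effect are mixed, and anyone extending this work to animals should check it in their preparation. Our explants contain only neocortex, and thalamic fibers severed at dissection will have degenerated over three weeks. No unit can be thalamic, so we will not screen for such axons.

**Procedure.** We will check isolation, refractory periods and waveform stability, then report each unit's rate in muscimol divided by its baseline rate. Persistent units will be described as incompletely suppressed cortical units. Recovery after washout will help distinguish drug action from declining culture health. Burst rate and duration will be measured at baseline.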